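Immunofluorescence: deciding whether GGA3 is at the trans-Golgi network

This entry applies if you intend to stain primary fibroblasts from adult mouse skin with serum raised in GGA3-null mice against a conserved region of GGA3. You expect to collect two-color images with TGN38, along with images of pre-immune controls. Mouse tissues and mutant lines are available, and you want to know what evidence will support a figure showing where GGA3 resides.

First find out whether your cells contain appreciable GGA3. Mouse dermal fibroblasts have little or none that can be detected, but express GGA1 well. Serum of this kind also binds GGA1 on denaturing blots, although the immunized mice make that protein. Whether it does so in fixed cells isn't established, but a bright Golgi signal here could be almost entirely GGA1.

TGN38 overlap cannot separate two residents of the same compartment. Pre-immune serum cannot reveal antibodies that arose through immunization. Use these steps instead.

1. Blot your own fibroblasts beside mouse brain, which is rich in GGA3, and probe for GGA1, GGA2 and GGA3. To compare amounts, run 2–8 ng of each purified standard beside 25 µg of lysate, adjusting to bracket the signals. Good expression in human fibroblasts is no guide to yours.

2. Assign the bands in brain. The GGA3 band vanishes in the GGA3 knockout. A band that persists there, weakens in a GGA1 heterozygote and vanishes in the GGA1 knockout is GGA1.

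3. However clean the blot looks, stain and image wild-type and matched GGA3-null fibroblasts identically. This is the deciding test, because signal remaining in null cells is not GGA3. A knockdown is a fallback, but leaves some protein.

4. Confirm by blotting that paralog levels are unchanged in the null or depleted cells. A drop in GGA1 could also dim the staining.

5. If cross-reaction interferes, try adsorbing the serum against purified GGA1, then repeat the checks to learn whether it helped. The serum remains usable on blots where the assigned bands separate. If GGA3 is undetectable, try cells that express it well, such as human fibroblasts, and validate there.

Label the figure as GGA3 only if staining disappears in cells that lack it and retain its paralogs. Otherwise, write that the serum labels the trans-Golgi network and that GGA1 is a possible source.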